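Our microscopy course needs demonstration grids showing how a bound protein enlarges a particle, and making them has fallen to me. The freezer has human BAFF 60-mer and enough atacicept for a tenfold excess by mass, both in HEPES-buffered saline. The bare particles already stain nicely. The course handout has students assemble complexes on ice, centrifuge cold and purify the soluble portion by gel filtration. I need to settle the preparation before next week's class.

I should save the cold pellet, dissolve it in buffer at room temperature and do the gel filtration at room temperature too. Ice makes almost all the BAFF–atacicept complex precipitate, so following the handout would leave the class looking at free receptor. Although the deposit resembles a hopelessly crosslinked mass, warming brings back whole particles with their coats on. The fractions must stay unchilled, or they may precipitate again. This preparation has seen little replication, so I will rehearse the cooling and warming on an aliquot and compare my grids with the bare particles.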